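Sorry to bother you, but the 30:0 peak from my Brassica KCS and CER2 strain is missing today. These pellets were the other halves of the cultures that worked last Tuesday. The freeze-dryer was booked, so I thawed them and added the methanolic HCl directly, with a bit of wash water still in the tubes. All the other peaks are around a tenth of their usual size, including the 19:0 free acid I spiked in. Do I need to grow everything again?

Probably not, as long as you still have the tubes or extracts. The likely culprit is the water, which hinders methylation and makes the reagent a poorer solvent for very long chains. Your 19:0 dropped too, so the loss happened in the workup or at the GC, and a small 30:0 peak could easily vanish at a tenth of its size.

Keep everything, including the lower phases and cell debris, and try this:

1. Reinject last Tuesday's sample or a methyl ester standard. If that is also weak, check the syringe, split setting, septum and liner, because your samples may be fine.
2. If it looks normal, extract the reaction leftovers twice more with hexane and pool with today's extract. Unmethylated acids should be in there, so dry it completely under nitrogen.
3. Spin down the debris, wash out the acid with water, dry it thoroughly and combine it with the dried extract. It may still hold much of the long-chain material, as sphingolipids are slow to release their fatty acids.
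4. Add 1 to 2 mL of fresh methanolic HCl and about 0.2 mL of toluene, cap tightly, and heat at 80 °C for two hours, or your usual time if longer. Don't add more 19:0 to the samples, but run some in a separate tube to check the reagent.
5. Extract and concentrate as usual.

If 19:0 and 26:0 recover, 30:0 should return with them. If the separate 19:0 is weak too, suspect the reagent or a leaking cap. I'd use rescued samples to confirm the product, but take publication numbers from a clean preparation.

You only need to regrow if the material is gone, the rescue fails or you need those numbers. Next time the freeze-dryer is booked, leave the pellets at −80 °C until it's free, or remove all the wash water and dry them in a vacuum concentrator.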